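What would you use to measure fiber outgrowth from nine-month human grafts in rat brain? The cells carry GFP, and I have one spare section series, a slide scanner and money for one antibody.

I'd buy a human-specific NCAM antibody, such as clone ERIC-1, and develop it with DAB. It labels human fibers even if GFP has been silenced by nine months, and DAB scans well without autofluorescence.

- Titrate on one or two sections first, using a rat-adsorbed anti-mouse secondary, then stain the rest together without counterstain.
- Scan at 20x, with extended focus if available.
- In QuPath, exclude the graft core and measure positive area fraction in target regions and at fixed distances from the graft edge, using one threshold.
- Report values per rat, both raw and normalized to graft volume from the same series.

Anti-GFP is the better buy only if your reporter marks a subtype whose fibers you specifically want, and you know it stays on.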